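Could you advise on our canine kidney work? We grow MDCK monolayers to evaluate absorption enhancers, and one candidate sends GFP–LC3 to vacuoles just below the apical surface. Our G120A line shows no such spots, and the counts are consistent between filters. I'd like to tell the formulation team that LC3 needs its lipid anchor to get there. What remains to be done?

That message could declare the anchor essential when it is merely favored. Your monolayers make their own lipidated LC3, which might keep G120A off vacuoles it could otherwise bind. This is unproven for enhancers, so test it. Put each reporter separately into parental and ATG5-knockout MDCK cells, after confirming that chloroquine reveals no knockout LC3-II. Count vacuolar spots per cell, subtracting each culture's vehicle value. Should both reporters respond in the knockout, the anchor is dispensable. Should neither respond although vacuoles still appear, your interpretation is supported.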